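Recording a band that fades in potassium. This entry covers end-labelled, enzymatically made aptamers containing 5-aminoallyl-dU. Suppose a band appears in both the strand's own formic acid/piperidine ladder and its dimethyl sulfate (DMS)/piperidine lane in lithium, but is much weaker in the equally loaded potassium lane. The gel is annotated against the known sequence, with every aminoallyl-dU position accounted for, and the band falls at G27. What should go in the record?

Bands arise where the labelled strand is cut, and in these aptamers both reactions cut at aminoallyl-dU as well as guanine. That can mislead someone who counts bands before locating the modified residues. Here they are already accounted for, so the ordinary reading applies.

1. Keep the G27 assignment, because the sequence has settled which residue gives this band.
2. Read the weaker potassium band as protection, because a guanine that is shielded from DMS is cleaved less.
3. Enter G27 as a guanine protected in potassium relative to lithium.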